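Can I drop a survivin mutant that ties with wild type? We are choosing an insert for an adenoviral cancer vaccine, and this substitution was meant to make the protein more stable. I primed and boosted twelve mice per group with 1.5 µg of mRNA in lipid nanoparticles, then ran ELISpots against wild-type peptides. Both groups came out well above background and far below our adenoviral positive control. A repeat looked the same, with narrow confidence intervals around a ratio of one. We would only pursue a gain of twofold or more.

Best answer: Check that the upper confidence limit of your mutant-to-wild-type ratio is below two, and if it is, drop the mutant.

A tie deserves suspicion when it comes from a potent adenoviral vector, which can hide an advantage even after dilution, possibly because each transduced cell still makes ample antigen. That calls for retesting in a weaker format. Your mice, however, received low-dose mRNA, and their responses had room to rise. You have already made the sensitive comparison, so take the tie at face value and carry on with wild type.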